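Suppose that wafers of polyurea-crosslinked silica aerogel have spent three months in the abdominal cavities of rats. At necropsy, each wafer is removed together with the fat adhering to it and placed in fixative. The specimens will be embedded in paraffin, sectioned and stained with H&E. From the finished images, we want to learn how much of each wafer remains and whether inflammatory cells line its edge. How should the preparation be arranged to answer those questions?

Mount the sections on glass coated with egg albumin. The reason follows from what must happen for a wafer to appear in an image: it must persist in the animal, survive processing, reach the slide and stay attached during staining. Failure at any stage leaves a similar blank, yet only the first stage concerns biology.

This aerogel survives paraffin processing and can be sliced at 5 µm. The weak stage is attachment. On silane, poly-L-lysine or Superfrost slides, it readily floats away early in staining while the tissue stays. The blank then imitates resorption or a cyst, and any cells carried away make the edge seem less inflamed. Albumin can retain the slice through H&E and coverslipping, possibly by gluing down a stiff, porous material that barely touches thinner coatings, although that explanation is untested. Polymethylmethacrylate embedding on plastic slides also solves attachment, but introduces a refractive index that impairs viewing.

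The remaining steps come from isolating each stage.

1. To establish what persisted in the animal, document wafer presence, dimensions and condition at necropsy.
2. Because hard material slices unevenly, take extra sections.
3. To locate preparation losses, view a pilot section and an unimplanted aerogel section before dewaxing and after coverslipping. An initial absence points to cutting or transfer, and a subsequent disappearance points to adhesion. Do this before the batch, since albumin's record is slender.
4. Because a blank is ambiguous, never equate it with degradation. Recut onto albumin or, if you cannot, evaluate the neighboring tissue and label the wafer area and any disturbed edge not assessable.
5. Because preparation also affects appearance, tell the scorer the coating and have stain uptake, striations, dark patches and blurred regions compared with the unimplanted section.

Lastly, light cannot resolve nanometer-scale pores, so even perfect contact between tissue and wafer does not demonstrate growth into them.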